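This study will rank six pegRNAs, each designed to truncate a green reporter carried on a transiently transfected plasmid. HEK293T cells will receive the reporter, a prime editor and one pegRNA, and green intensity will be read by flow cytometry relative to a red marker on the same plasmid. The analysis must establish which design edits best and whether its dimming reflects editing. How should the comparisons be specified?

Designs will be ranked by amplicon sequencing, as indel-free reads carrying the intended edit divided by all mapped reads, with over 50,000 reads per amplicon. Cytometry will be reported as protein reduction, because such reporters lose some protein even with a targeted nickase that has no reverse transcriptase. Each pegRNA will therefore be run with both editor and nickase, alongside both proteins with a backbone-matched non-targeting pegRNA. A difference within the nickase pair will be scored as targeting background. Equal drops in both, relative to the non-targeted editor, will be assigned to the plasmid swap.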